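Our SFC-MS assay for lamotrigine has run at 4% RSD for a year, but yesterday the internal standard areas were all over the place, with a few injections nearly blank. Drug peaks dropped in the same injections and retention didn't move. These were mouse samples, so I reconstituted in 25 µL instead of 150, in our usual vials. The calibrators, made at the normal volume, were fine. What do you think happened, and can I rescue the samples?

The needle was almost certainly drawing air. In a standard 2 mL vial, 25 µL barely covers the bottom, so some injections picked up only part of their volume. That explains drug and internal standard falling together while retention and the calibrators stayed normal.

Most samples should be recoverable, because whatever wasn't injected is still in the vial. Since they will have evaporated unevenly through the pierced septa, rinse each vial with about 100 µL of methanol, transfer to a conical insert, dry down and redissolve in 25 µL of your usual solvent. Use 40 to 50 µL if you have sensitivity to spare. The internal standard will correct for volume changes and transfer losses. Spin briefly to clear any bubble from the tip, and use fresh caps.

Before risking the samples, inject a QC from several inserts at the same volume, with the needle about 2 mm above the insert bottom. Steady areas confirm the diagnosis. If they still jump, slow the draw speed and check how much your injection mode consumes, since loop overfill can take far more than it injects.

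Take low and high QCs through the same rescue to show that the ratios survive. For anything you can't rerun, yesterday's result is usable only if its internal standard area met your usual acceptance limits.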